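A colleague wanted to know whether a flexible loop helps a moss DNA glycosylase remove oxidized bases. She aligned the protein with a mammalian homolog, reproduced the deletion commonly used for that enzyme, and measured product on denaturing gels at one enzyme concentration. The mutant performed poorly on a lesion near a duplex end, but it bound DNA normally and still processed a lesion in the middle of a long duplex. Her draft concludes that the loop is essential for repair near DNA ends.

The conclusion is premature, because the deletion may have removed an ordered hinge along with the flexible body. One boundary residue that positions DNA can account for a severe defect. Neither control excludes this. An enzyme can bind normally while assembling its active site poorly, and a lost contact may matter mainly on a difficult substrate. She should design the following comparisons as one set.

1. Map both endpoints onto a DNA-bound structure of this enzyme or a homolog, and mark nearby residues that contact DNA. If no structure is available, suspect conserved residues at the loop's edges, particularly arginine and lysine.
2. Make the main deletion inside the disordered, variable interior, keeping every marked residue.
3. Pair the original deletion with a version that restores only the suspect boundary residue. If there is no clear suspect, shorten the deletion from each end separately.
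4. Replace each suspect with alanine in the otherwise intact protein.
5. Titrate all constructs and wild type over about a thousandfold range on the substrate with the lesion near its end. Keep the time and DNA concentration fixed, and record how much enzyme gives equal conversion. A single concentration can conceal large differences once reactions approach completion.

If the interior deletion and the restored version are active while the alanine mutant is impaired, she should attribute the defect to the hinge and call the body dispensable in this assay. If deletions that spare the hinges still impair a folded enzyme, the body probably contributes. She should then mutate its conserved residues in combination, since they may substitute for one another.

Either outcome is possible, and the boundary of another enzyme's loop cannot predict which she will get. Her conclusion will cover only the activity tested. Claims about other lesions, other loops or repair in living moss need the same comparison repeated.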